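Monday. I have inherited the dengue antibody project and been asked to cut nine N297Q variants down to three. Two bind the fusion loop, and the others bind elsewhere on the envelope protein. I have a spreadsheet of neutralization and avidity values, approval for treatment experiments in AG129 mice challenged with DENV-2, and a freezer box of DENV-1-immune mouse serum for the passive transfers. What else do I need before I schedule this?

A quick shortlist from that freezer box could exclude antibodies that lose to mouse serum yet protect against human serum. The spreadsheet won't rescue me, since neutralization and avidity compare poorly across epitopes.

I need at least two human donors with primary infections other than DENV-2. At each serum's peak enhancing dilution on K562 cells, I'll divide infection with candidate by infection without, looking for low ratios. Then I'll pilot those sera in mice and cut on survival against them. The evidence is slim, so I'll check whether ratios and survival agree for each donor.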